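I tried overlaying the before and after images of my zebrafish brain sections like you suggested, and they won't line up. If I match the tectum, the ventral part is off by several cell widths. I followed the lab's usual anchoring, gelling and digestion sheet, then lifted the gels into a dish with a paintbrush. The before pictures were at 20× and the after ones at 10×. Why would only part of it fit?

Most likely the overlay's scale is slightly off, or the gel has deformed locally. A scale error of just 5% gives a 25 µm mismatch at 500 µm from where you aligned, which is several cell widths. Changing objectives is fine as long as you account for both pixel size and the actual expansion.

To tell these apart, open both images in Fiji's BigWarp and mark 15 to 20 matching nuclei or other landmarks across the section. Fit a similarity transform, which allows only shift, rotation and uniform scaling. Check for mirroring first, since gels easily flip during transfer. If everything now fits, your sample is fine. Otherwise, look at the remaining mismatch:

- A local stretch, kink or tear suggests handling damage or sticking to the dish. Float the gel free, let it relax and reimage. A paintbrush is fine for nudging, but support the gel on a coverslip when lifting it.
- A ventral region that expanded less than the tectum suggests incomplete digestion, especially if cartilage or skin is attached. Try three or four more 20 minute water washes. If it stays small, trim away tough tissue next time, or double the digestion time with fresh enzyme, checking that your signal survives.
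- Cells that appear in only one image suggest different planes, because the gel is tilted or the 10× captures a thicker optical slice. Take a z-stack and register in 3D, or compare projections covering the same tissue depth.

If the distortion is smooth and you only need to identify the same cells, BigWarp's thin plate spline should rescue these images. For sizes or distances, exclude the distorted area or use a local expansion factor, since a warped fit does not show that expansion was even.

Next time, take an extra stack after gelling but before digestion, which shows at which stage any distortion arose. Image the expanded gel on poly-L-lysine coated glass to stop it drifting.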